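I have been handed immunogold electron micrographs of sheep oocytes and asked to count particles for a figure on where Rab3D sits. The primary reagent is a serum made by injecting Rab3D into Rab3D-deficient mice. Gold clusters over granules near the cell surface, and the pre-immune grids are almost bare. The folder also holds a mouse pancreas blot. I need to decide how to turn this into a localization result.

Normally I would compare gold density over granules and cytoplasm, but another Rab3 could give identical enrichment. Those mice could have made antibodies against Rab3A, B or C despite expressing them. If Rab3D is scarce here, a relative might account for every cluster, and mouse pancreas cannot settle that.

I will first blot sheep oocytes for all four against purified standards, then check whether labeling falls after verified depletion of Rab3D or its relatives. Until then, my counts show only that the serum decorates granules.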